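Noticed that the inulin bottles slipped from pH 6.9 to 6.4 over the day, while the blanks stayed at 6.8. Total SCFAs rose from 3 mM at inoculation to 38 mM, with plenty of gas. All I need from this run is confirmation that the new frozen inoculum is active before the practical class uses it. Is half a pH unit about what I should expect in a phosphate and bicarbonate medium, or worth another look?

Yes, half a pH unit is about what you should expect, and your inoculum is active. A 35 mM rise in SCFAs with plenty of gas is a healthy inulin fermentation. Phosphate and bicarbonate both buffer well in this range, so they absorb most of the acid, and the steady blanks support inulin being the cause of the drop. There is no need to repeat the run.

For the class, I'd do the following:

1. Use the same frozen batch, medium, inulin loading and inoculum volume. Thaw aliquots just before use, limit their exposure to air, and don't refreeze them.
2. Keep the incubation time the same, since frozen inocula can lag for a few hours. If students must see results within one session, start a set the day before.
3. Have students compare gas or SCFAs with a blank, because this pH change is easy to miss on indicator paper. If they use a meter, they should read it promptly after opening, as escaping carbon dioxide raises the pH.
4. Vent sealed bottles with a needle before opening them, with eye protection on.

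Keep today's figures as the reference for the class and for your next frozen batch.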